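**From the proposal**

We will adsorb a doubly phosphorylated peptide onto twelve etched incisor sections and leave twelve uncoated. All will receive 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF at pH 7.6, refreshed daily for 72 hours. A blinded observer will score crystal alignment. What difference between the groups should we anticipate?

**Review**

The design tries only one intensity of treatment, and it is high. Beyond an optimum, intensity tends to bring in effects that spoil the result. Thus moderate centrifugation removes platelets that inflate a plasma lipid reading, but long, hard spins raise it slightly again, possibly by squeezing red cells.

Here the intensity is supersaturation, and the intruder is probably spontaneously precipitated mineral. Anticipate little difference, with both groups disordered, and a peptide that looks useless even if it is capable.

Neither fluoride at this level nor daily refreshment prevents that outcome. Please make a slower medium, such as artificial saliva, the main condition, with daily changes and cross-sections at three and six days. Add an unmodified-peptide control, and do not reject the coating before seeing the six-day sections.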